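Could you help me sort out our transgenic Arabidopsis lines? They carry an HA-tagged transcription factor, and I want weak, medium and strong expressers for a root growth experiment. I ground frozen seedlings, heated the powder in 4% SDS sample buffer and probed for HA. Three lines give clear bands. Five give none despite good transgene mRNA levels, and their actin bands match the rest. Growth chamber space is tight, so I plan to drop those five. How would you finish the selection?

Blank lanes can come from plants with no protein or from plants with a little protein that is poorly recovered. Even strong SDS buffer can underreport a target while actin extracts well, so those five could include the weak expressers you want. Keep them until you have checked extraction.

1. Divide frozen powder from each line into two equal weights. Include a strong expresser and untransformed seedlings.
2. Extract one portion as before and the other in the same buffer with 300 mM NaCl. For 10 mL, use 0.6 mL of 5 M NaCl in place of water. Potassium salts would precipitate the SDS.
3. Process the pairs identically and blot equal tissue equivalents together. Compare entire bands, below saturation, against actin.
4. If salt consistently brings up a band absent from untransformed plants, rank every line again using that buffer.

I cannot promise a gain, since the support for salt comes from a single mammalian protein. If your pairs look alike, stay with your buffer and record the five as below detection in both conditions.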